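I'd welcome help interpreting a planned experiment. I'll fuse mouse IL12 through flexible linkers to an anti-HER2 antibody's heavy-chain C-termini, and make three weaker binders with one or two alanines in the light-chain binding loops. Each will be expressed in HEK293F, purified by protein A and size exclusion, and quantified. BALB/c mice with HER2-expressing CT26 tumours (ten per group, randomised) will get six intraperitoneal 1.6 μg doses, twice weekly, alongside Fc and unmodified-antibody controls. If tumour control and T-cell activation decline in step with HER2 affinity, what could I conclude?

My first thought is whether HER2 affinity is really the only thing changing across these proteins. Separate preparations could differ in IL12 potency, and a weaker cytokine would reduce both tumour control and T-cell activation. But the alanines are in the light-chain binding loops, far from IL12 on the heavy-chain C-termini. The cytokine and linkers are identical, and the shared purification removes aggregates and most fragments. To mimic the result, potency would probably have to differ severalfold and also happen to follow affinity across four proteins. I think that is unlikely, and an IL12 assay on HER2-negative responder cells, reading STAT4 phosphorylation or interferon gamma, would confirm equivalence easily.

Next I wonder about exposure, since binding-loop mutations can alter antibody clearance. One or two alanines on an otherwise identical, large fusion protein seem unlikely to cause a substantial, progressive loss of exposure, though. If anything, weaker binding should reduce removal through the target and leave more in circulation, which works against the proposed trend.

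Could I simply be seeing weaker HER2 blockade or antibody-mediated killing? A 1.6 μg dose is roughly 0.08 mg/kg, far below the usual milligrams per kilogram for antibody therapy, whereas IL12 is active in such small amounts. CT26 also does not depend on the introduced HER2 for growth. The unmodified antibody tests this directly, and I expect it to do little.

So I would conclude that HER2 binding contributes to the fusion's efficacy, and that stronger binding gives better tumour control and T-cell activation over the range tested in this model. The likeliest explanation is better retention or presentation of IL12 in the tumour. I would want tumour and blood concentrations before claiming that localisation had been shown directly, but the graded series supports the affinity conclusion as designed.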